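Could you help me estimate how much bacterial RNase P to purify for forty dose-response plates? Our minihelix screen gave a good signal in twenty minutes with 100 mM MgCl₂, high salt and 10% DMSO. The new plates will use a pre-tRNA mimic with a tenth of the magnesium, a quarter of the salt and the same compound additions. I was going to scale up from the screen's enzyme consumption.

RNase P's DMSO tolerance changes with substrate and buffer: it can reach 30% in conditions like your screen, yet only about 2% in your follow-up. Expect much slower cleavage at 10%, which would invalidate your estimate.

These limits are thinly documented, so measure initial rates with the mimic and new buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. If your level slows cleavage, use stronger stocks or fresh PEG 200 stocks, checking solubility and PEG tolerance. Then determine enzyme per well in that solvent and multiply by your well count.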